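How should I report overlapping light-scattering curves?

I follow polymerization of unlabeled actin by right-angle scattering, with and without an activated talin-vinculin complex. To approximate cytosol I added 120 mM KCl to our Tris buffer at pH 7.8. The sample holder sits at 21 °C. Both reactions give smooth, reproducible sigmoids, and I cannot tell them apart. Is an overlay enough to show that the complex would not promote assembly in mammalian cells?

That overlay could label a working nucleator as inactive. Your salt screens electrostatic contacts, while your temperature and pH are less favorable to actin assembly than those in a cell. Together they can erase this complex's effect, whichever detector you use.

The essential fix is to record at 37 °C, pH 7.0 and 100 mM KCl simultaneously. Don't simply turn up the heater, because Tris will drift by about half a unit and still miss the target. Prepare MOPS at the working temperature and confirm that the sample itself is warm.

Find an actin concentration with a visible lag, starting around 1.5–2.5 µM. Run the complex and each partner, and express their steepest slopes as ratios to actin alone. Include blanks without actin, since aggregates also scatter.

Alongside these, check the same complex at 25 mM KCl, 20 °C and pH 7.8. If it fails there too, suspect damaged or incompletely activated protein.

If you see stimulation when warm, work upward to 120 mM, where activity is not established. You would still need TIRF counts to call it nucleation, and a profilin test to argue that it matters in cells.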